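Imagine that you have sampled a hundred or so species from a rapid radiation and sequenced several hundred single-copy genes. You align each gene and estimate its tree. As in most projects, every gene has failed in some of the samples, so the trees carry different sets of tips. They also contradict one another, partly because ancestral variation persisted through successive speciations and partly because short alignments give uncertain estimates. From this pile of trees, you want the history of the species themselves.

Measure how much is missing, and look at where, before you choose a program. For each gene, divide the number of species present by the total and subtract from one. Then ask whether those present are spread across the group or confined to clades.

With scattered losses of 20–60%, use hybrid weighted ASTRAL, which improves on ASTRAL-III by giving doubtful quartets less say. You might expect that to help even more as the data get sparser. Yet at around 80%, it can become the less accurate of the two. Nobody knows why, and their search algorithms differ as well as their weights.

From roughly 80% upward, then, run Asteroid, unweighted ASTER and ASTRAL-III, and flag conflicting clades. Asteroid usually does best among them, while ASTRAL-III can falter past 90%. Between 60% and 80%, compare weighted ASTRAL with ASTRAL-III. If loci are restricted to clades, choose support-weighted ASTRID, which holds up with nearly half the species absent.

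These boundaries are provisional. Near one, simulate data with your own gaps and see which method recovers the known tree.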